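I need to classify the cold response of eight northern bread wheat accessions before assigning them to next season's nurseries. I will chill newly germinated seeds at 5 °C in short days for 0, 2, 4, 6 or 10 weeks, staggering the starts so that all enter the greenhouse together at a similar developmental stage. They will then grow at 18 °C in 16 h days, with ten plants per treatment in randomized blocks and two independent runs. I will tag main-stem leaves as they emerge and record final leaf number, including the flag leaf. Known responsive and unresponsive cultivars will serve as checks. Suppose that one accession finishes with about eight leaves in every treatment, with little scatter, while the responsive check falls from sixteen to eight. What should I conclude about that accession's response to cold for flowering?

Eight leaves without any chilling is the most informative number here. Final leaf number records how many leaves the main apex made before switching to a spike, so this accession switched early with no help from my treatment. Slow growth in the cold cannot distort that count as it would days to heading, and tagging keeps me from losing the early leaves as they wither.

Could the flat line mean that the chilling failed, or that ten weeks was too short? The check fell from sixteen to eight, so the treatment worked, and an accession with an unmet requirement should stay at a high count. Could the greenhouse have vernalized everything? That is unlikely at 18 °C, and the unchilled check still made sixteen leaves there. Short days can substitute for cold in some wheats, but my zero-week plants had neither, so that cannot explain their earliness.

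Leaves initiated during a long chill could offset leaves saved by vernalization. However, the plants enter the greenhouse at a similar stage, and the offset would have to balance at all four durations in both runs. That seems far-fetched. Cold during grain development can partly vernalize seed on the mother plant, which is conceivable for northern material, but I would expect a partly satisfied winter type to show more scatter and some further fall with chilling. A uniform eight argues against it.

The real limit is that eight leaves is fairly near the minimum for wheat. The embryo already holds several leaf primordia, and more form before the apex can commit. With 16 h days pushing flowering hard, there is little room for cold to remove further leaves, so a small response that would appear under shorter days could go unseen. That limits how broadly I word the result, but it does not weaken the evidence that the accession flowers promptly without cold. The count also tells me nothing about frost survival.

I will record it as spring habit, with no vernalization requirement and no detectable response in leaf number under 16 h days at 18 °C. Provided it tracks the unresponsive check in staying flat across both runs, I am confident enough to assign it to the spring-sown nursery without further testing.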